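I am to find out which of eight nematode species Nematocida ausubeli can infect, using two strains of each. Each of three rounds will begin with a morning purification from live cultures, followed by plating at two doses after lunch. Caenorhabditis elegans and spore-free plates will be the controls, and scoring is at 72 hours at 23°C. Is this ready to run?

One preparation will serve every host in a round, with only an easy host to vouch for it. That makes me pause, because biological material put away in the cold can lose its most delicate activity and still pass an undemanding test. These spores can stop infecting a barely susceptible species after storage at −80°C, though the evidence is thin. A healthy C. elegans control wouldn't warn me.

For that to happen, however, the spores have to be stored, and mine go from purification to plate within hours. Every negative will already come from a new, unfrozen preparation.

So I'll run it as written. I'll have larvae ready that morning, divide the spores equally among species at each dose, and recheck negatives at 120 hours. Any that remain I'll report as no infection detected under these conditions.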